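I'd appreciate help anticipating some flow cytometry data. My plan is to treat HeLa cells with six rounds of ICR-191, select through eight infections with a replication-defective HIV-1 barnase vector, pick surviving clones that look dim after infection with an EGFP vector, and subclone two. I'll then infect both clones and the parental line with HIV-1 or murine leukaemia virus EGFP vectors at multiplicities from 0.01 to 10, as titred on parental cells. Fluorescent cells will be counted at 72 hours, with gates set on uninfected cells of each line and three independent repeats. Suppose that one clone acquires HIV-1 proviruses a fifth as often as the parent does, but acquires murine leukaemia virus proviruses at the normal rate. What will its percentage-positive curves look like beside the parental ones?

You would expect the clone's HIV-1 curve to shift fivefold to the right, with its murine leukaemia virus (MLV) curve overlapping the parent's. For independent infections, the positive fraction is 1 − exp(−m), with m divided by five for HIV-1 in the clone.

| Multiplicity | Parent with either vector, or clone with MLV | Clone with HIV-1 |
|---|---|---|
| 0.01 | 1% | 0.2% |
| 0.1 | 9.5% | 2% |
| 1 | 63% | 18% |
| 10 | About 100% | 86% |

Picking dim survivors could favour cells that express EGFP poorly. To change these percentages, though, a second defect would have to push infected cells below the gate, and EGFP at 72 hours is usually well clear of it. The reduced provirus acquisition already explains this clone's selection, and a general EGFP defect would also show with MLV.

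Expect roughly the values above: overlapping MLV curves, and an HIV-1 curve about fivefold lower at low multiplicity that approaches the parental curve as infection saturates.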